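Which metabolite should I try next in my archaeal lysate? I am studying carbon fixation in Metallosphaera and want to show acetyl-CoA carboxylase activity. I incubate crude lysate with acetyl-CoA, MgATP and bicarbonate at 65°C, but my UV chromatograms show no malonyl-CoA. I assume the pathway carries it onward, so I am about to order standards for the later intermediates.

Try malonate first. Hot lysate may hydrolyze malonyl-CoA before it accumulates or reaches the next enzyme, so both your UV trace and a downstream search could be blank despite good activity.

Supply [¹³C]bicarbonate and sample at 0, 5 and 10 minutes. Dry the stopped samples under nitrogen, avoiding hot acid, which decarboxylates malonate. Derivatize with MTBSTFA and use GC-MS to find [¹³C]malonate above natural abundance. It should increase only when ATP and acetyl-CoA are present. I am extrapolating from methylmalonyl-CoA, so check that malonyl-CoA spiked into your lysate yields malonate.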